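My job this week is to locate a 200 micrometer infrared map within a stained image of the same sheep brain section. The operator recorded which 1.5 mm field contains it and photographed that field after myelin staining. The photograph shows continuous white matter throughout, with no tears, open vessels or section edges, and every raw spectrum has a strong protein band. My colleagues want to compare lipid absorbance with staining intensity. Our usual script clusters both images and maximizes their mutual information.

The most important step is to check what the candidate windows contain before I choose a score. On a whole slide, mutual information (MI) can pull a small map toward windows that mix tissue and glass. It treats a tissue cluster on glass as agreement, even if glass has its own label. That situation calls for restricted mutual information, which penalizes pixels that are background in only one image.

Here, the photograph is all tissue and the raw spectra show no empty pixels. Both the mismatched and shared background fractions are zero at every placement, so the restricted score would equal plain MI. The usual script is the right tool, and I will run it as follows.

1. I will resample the photograph to the infrared pixel size, so that paired pixels cover equal areas.

2. I will cluster each image by k-means, beginning with eight spectral clusters and ten stain clusters. Neither image needs a background class.

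3. For every placement fully inside the photograph, I will count the label pairs and divide by the number of pixels to obtain p(i,j). The row and column sums give p(i) and p(j).

4. I will calculate MI = Σ p(i,j)·log₂[p(i,j)/(p(i)p(j))], skipping empty cells, and select the highest score.

5. If allowing rotation or scaling makes this too slow, I will score a coarse grid of transformations and repeatedly halve its spacing around the best candidates, leaving the images unchanged. Registering the map against itself will give the peak widths from which to set the starting spacings.

6. I will overlay the images to see whether the fiber bundles coincide, then repeat the search with different cluster counts. White matter can be fairly uniform, so I want to see the same peak each time.

If the position holds, I can extract the paired lipid and stain values for my colleagues.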